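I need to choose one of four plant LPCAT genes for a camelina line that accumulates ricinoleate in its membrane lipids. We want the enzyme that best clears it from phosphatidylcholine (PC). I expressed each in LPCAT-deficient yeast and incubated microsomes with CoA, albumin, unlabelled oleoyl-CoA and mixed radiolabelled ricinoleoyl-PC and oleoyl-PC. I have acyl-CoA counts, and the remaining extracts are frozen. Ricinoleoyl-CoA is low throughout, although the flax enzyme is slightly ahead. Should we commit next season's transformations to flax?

Count the free fatty acids in your saved chloroform phases before choosing a gene. Yeast thioesterases split ricinoleoyl-CoA about five times faster than oleoyl-CoA, and albumin protects only the latter well. Nearly all transferred ricinoleate therefore becomes free acid despite your unlabelled pool, so your ranking rests on leftover traces.

1. Separate the chloroform lipids by thin-layer chromatography and count both free acids.
2. Confirm that your acyl-CoA measurements included the precipitated albumin, which carries most of that product.
3. For each enzyme and acyl group, calculate transfer = (acyl-CoA dpm + free acid dpm − empty-vector dpm in both pools) / specific radioactivity.
4. Repeat with the CoA scavenger dithionitrobenzoic acid in excess over free thiols. Both products should fall to traces. Persistent free acid suggests phospholipase activity and should not earn a candidate credit.
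5. Rank the enzymes by total ricinoleate transfer and by its ratio to oleate transfer, which also helps allow for unequal expression.

Flax may or may not stay ahead. Confirm your choice in seeds, because yeast microsomes cannot establish what happens to the product there.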